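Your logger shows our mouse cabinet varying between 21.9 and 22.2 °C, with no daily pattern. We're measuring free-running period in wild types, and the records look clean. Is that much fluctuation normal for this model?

Yes, that is normal. A total range of 0.3 °C is tight control for a mouse cabinet, and is about what you would expect from ordinary thermostat cycling and sensor noise. There is nothing to adjust.

It should have no meaningful effect on your period estimates. The circadian clock is temperature compensated, and mice regulate their own body temperature, which varies far more each day than your cabinet does. Ambient temperature is also a weak time cue for mice, generally requiring a repeating daily cycle of several degrees to influence their timing. Your fluctuation is tiny and has no daily pattern, so it gives them nothing to entrain to.

Carry on with the recording and analyze it as planned. For wild types with clean records, 10 to 14 days of steady free-running is usually enough, after dropping the first two or three days of darkness to let the transition pass. Fit a line through the activity onsets for each mouse and use a chi-square periodogram as a cross-check, keeping the same window for every animal. The two estimates will usually agree within about a tenth of an hour. If these are C57BL/6 mice on wheels, expect roughly 23.5 to 23.8 hours.

Leave the logger where it is and save its export alongside the activity files, so that you have the trace if a reviewer asks. For the methods, it is enough to write, "Cabinet temperature was logged continuously and remained between 21.9 and 22.2 °C, with no apparent daily pattern."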